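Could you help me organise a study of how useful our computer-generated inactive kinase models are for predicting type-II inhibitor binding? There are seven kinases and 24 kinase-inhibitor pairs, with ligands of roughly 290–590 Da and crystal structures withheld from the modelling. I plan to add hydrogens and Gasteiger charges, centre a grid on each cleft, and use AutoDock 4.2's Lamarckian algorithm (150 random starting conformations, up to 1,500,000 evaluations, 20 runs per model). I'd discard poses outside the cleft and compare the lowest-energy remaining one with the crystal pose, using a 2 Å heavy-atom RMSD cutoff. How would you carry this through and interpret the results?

If I ended up misjudging these models, I'd suspect that docking had missed or misranked the right pose in a good receptor, which the cleft filter wouldn't reveal. That would have to affect many pairs to change the overall assessment. Type-II inhibitors are largely linked rigid rings occupying an elongated, restrictive pocket, so I'd expect this search to cope, with occasional misses among the largest, most flexible ligands. Such errors also rarely manufacture a match within 2 Å.

I'd therefore proceed, using consistent protonation and grids covering both the ATP site and the DFG-out back pocket. I'd define the cleft filter before viewing the crystal poses, superpose on protein atoms, and calculate symmetry-corrected RMSD without refitting the ligand. Redocking into each crystal receptor with identical settings gives a cheap benchmark.

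I'd report successes out of 24 and by kinase, counting pairs with no retained pose as failures. A top pose within 2 Å shows that the model is useful for that inhibitor. A miss where redocking succeeds points to the model, while failure in both leaves the cause open. Success across most pairs would support predicting type-II binding poses, though not affinities.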